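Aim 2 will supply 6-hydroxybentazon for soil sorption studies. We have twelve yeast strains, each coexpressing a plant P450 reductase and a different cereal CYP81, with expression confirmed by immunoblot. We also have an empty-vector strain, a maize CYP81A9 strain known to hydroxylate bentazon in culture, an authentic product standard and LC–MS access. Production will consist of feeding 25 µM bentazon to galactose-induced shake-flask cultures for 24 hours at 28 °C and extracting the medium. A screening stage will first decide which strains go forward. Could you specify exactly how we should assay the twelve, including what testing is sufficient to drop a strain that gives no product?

Bentazon is about 240 g/mol, so 25 µM is 6 mg per litre, and complete conversion would give about 6.4 mg of product per litre. Even 1% conversion gives 250 nM, which should be comfortably measurable by LC–MS against the standard. Anything I fail to detect would therefore yield at most tens of micrograms per litre, too little to make a useful production strain.

I wonder whether intact cells could hide a capable enzyme. Bentazon is a weak acid, so uptake depends on medium pH, and efflux could keep its internal concentration low. But CYP81A9 already works in culture, so substrate entry is evidently possible. An immunoblot does not prove haem loading or good reductase coupling, and microsomes might uncover activity that cells lack. Still, production uses cells, so that discovery would not rescue a strain for this aim.

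Could product form and then disappear? Yeast might retain or modify some, but what I need is product recoverable from the medium at 24 hours. The CYP81A9 culture tests induction, extraction and detection together, while the empty vector exposes background conversion or an interfering peak. Oxygen supply could change the ranking in small wells, but fourteen strains in triplicate need only 42 flasks, so I have no reason to miniaturize. Three independent cultures also cover an occasional failed induction.

I would assay all twelve and both controls in three independent galactose-induced shake flasks each, with 25 µM bentazon for 24 hours at 28 °C, then extract the medium and quantify against the standard by LC–MS. Advance the best producers. Drop any strain with no product above empty vector in all three, provided CYP81A9 works in that run. I am confident no further testing is needed.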